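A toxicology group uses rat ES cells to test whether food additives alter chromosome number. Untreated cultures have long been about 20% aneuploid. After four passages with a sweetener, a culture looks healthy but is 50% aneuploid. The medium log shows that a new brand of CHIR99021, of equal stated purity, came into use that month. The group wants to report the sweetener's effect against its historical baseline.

How do such counts arise?

They reflect segregation errors under everything in the medium. Changing CHIR99021 supplier can double aneuploidy or worse within about three passages, despite normal growth.

Can the sweetener be blamed?

It cannot yet, because the historical baseline may no longer apply. How often brands differ is unknown.

What should the group do?

It should split unexposed, karyotyped cells between both brands without sweetener, passage at least three times, and compare about 55 G-banded metaphases each. It should then retest the sweetener with qualified inhibitor and concurrent controls.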